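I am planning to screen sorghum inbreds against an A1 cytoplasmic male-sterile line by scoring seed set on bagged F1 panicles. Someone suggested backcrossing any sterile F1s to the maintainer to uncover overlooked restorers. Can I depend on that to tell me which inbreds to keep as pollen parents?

A sterile F1 can come from a parent with a working restorer, so F1 scores alone risk discarding carriers. Backcrossing exposes such carriers in greenhouse wheat with Aegilops kotschyi cytoplasm and the Pavon 1RS.1BL tester, but it might not do so in your sorghum. Try it by pollinating sterile F1s with the maintainer and scoring plenty of bagged progeny beside heterozygous restorer, sterile and normal-cytoplasm controls. If sterility persists, backcross again and add another tester. Recovery demonstrates restoration only in that background. Keep recovered inbreds as restorer sources, and choose each pollen parent by its F1 with your intended female.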